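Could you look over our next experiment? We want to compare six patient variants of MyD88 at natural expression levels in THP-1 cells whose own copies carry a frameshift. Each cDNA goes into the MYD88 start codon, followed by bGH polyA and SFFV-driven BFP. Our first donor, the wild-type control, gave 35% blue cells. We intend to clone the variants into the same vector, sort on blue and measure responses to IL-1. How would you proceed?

Hold off on cloning until you know that the blue wild-type cells contain MyD88. SFFV produces BFP independently and may silence the native promoter upstream, even with a polyA between them. Every variant could then look inactive simply because none is expressed. The evidence is sparse and concerns another locus and promoter, but checking is quick.

First, stain for MyD88 in your edited pool and in parental, unedited knockout and donor-only cells. Subtract the knockout background and divide the positive fraction by 0.35. You want a result close to one and parental intensity.

Second, if the result is low, run junction PCR with one primer outside the homology arm. If insertion is frequent and correct, the construct needs changing, and a purer sort will not help.

Third, for the panel I would use MYD88 without its stop codon, P2A, BFP, WPRE and polyA, dropping SFFV entirely. Blue then reports translation of your cDNA. Validate the wild-type version by staining and by IL-1 response in bulk and sorted cells before building the six variants.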